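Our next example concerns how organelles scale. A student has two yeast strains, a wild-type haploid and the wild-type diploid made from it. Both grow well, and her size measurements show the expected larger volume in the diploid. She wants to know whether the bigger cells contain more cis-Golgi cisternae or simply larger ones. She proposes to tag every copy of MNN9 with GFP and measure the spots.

A Golgi enzyme marks cisternae faithfully only if the cell tolerates its tag and keeps recycling it. In trafficking mutants, even normally growing ones like ecm9Δ, Mnn9 and Anp1 can fail on both counts. You would then want a protein outside the damaged pathway that is known to accept a tag, such as Yol107w.

But both her strains are wild type. They differ in ploidy, with glycosylation and recycling intact, so Mnn9 is suitable. She should tag it as proposed, image both strains identically, and compare spot number and size against cell volume.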